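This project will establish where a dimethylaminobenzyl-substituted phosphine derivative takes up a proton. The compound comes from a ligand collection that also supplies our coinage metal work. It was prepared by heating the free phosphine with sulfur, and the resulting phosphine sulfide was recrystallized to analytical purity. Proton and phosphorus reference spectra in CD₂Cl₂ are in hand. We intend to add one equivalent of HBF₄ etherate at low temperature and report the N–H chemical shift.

The acid will be used as proposed. Its anion would need more thought if the sample were a phosphine–silver chloride complex. In that case, an acid with a weakly coordinating anion can cause AgCl to precipitate and leave a phosphonium salt, whereas cold HCl appears to preserve the silver–phosphorus bond by supplying a second chloride. Our compound is a metal-free phosphine sulfide. It has no silver to lose, and its phosphorus has no lone pair available for protonation.

We will compare spectra taken at the same temperature before and after addition. Nitrogen protonation will be assigned from a new downfield proton signal, downfield movement of the N-methyl and benzylic signals, and a one-bond correlation in the ¹H–¹⁵N HSQC. A proton-decoupled phosphorus singlet near its starting position will be read as the intact sulfide.

If the neutral and protonated forms give separate signals, conversion will be the protonated N-methyl integral divided by the total N-methyl integral. If exchange broadens the N–H, we will cool further. The shift will be reported with its solvent, concentration, temperature and counterion.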